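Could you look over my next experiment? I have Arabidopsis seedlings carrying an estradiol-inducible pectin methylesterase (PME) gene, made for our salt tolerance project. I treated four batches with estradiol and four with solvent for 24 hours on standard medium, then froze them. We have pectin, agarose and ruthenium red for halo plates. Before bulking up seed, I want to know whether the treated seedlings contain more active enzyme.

Your samples suit the ordinary comparison of extracts on identical plates. That comparison can fail when a treatment such as salt stimulates enzyme that is already present, because extraction replaces the ions responsible. You would then need salt in the gel and a separate check of wall pectin. Here, estradiol switches on production of the enzyme, and extra protein travels with the extract.

Extract all eight batches in the same high-salt buffer to release wall-bound PME, and adjust them to one protein concentration. Pour plates of 0.1% highly esterified pectin and 1% agarose in 12.5 mM citric acid and 50 mM Na₂HPO₄, pH 7.0. Load 5 µg protein per well in equal volumes, with both groups, a boiled extract and a dilution series on each plate. Incubate overnight at 37°C, stain, and convert halo areas to relative activity using the dilutions.

Compare the groups with each batch as one replicate. Consistently higher values after estradiol would show that induction yields more active, extractable PME.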